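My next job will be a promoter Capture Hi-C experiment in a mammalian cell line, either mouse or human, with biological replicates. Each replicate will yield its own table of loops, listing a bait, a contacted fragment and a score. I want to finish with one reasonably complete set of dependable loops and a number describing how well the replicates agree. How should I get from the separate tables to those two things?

My instinct is to look for identical rows, but that would undersell the experiment. Even with good libraries, a peak in one replicate often turns up a few fragments away in another.

What I need is the distance from each call to its closest counterpart at the same bait. From that I can score agreement at 20 kb and 2.5 kb, alongside identical fragment IDs. I should name the caller too: exact agreement is below 10% with ChiCMaxima and near 50% with GOTHiC, without that making GOTHiC's loops better.

Allowing some distance will recover only some of the missing calls, and 20 kb won't tell neighbouring enhancers apart. It may also create accidental matches. Since labs don't all see the same results, I need my own baseline. I'll shuffle one table, holding calls per bait and the spread of distances from baits constant, and see what fraction of previously unmatched calls finds a partner.

If the real fraction is much higher, I'll shrink the window as far as I can while keeping most of the gain, require support in every replicate and quote both exact and tolerant agreement. Failing that, I'll stay with identical rows.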